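# Testing sulfonamides against tuberculosis with and without vitamin B12

In *Mycobacterium tuberculosis* with defective MetH, the B12-dependent methionine synthase, B12 sharply increases sulfamethoxazole susceptibility. Minimum inhibitory concentrations (MICs) in B12-free medium can therefore hide a vulnerability that appears inside macrophages. Conversely, testing only defective strains can overstate activity against the species: with abundant B12, they can be over a hundredfold more susceptible than intact strains.

The effect depends on defective MetH and B12 uptake. The likely explanation is that B12 represses the alternative synthase, MetE, trapping folate in its methylated form. B12 might instead impair growth through methionine shortage, although adding methionine reverses sensitization only partly, if at all.

The effect holds in a metH deletion mutant and in the naturally defective isolate CDC1551, which shows some extra susceptibility even without added B12. The effect's size shouldn't be assumed for other isolates or antifolates, nor its direction for other species. In MetH-intact *M. smegmatis* and *Pseudomonas aeruginosa* unable to make B12, the vitamin restores resistance.

In general, an MIC can mislead when the medium lacks a nutrient affecting the targeted pathway. For antifolate work with defective or unknown MetH, run this comparison once, at the cost of an extra plate.

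1. Include a MetH-intact strain, ideally the parent or a complemented derivative.

2. Test both strains with and without B12 to expose the shift. Use 0.3 mM B12 in 7H9-S medium or 0.25–1 µM in Dubos. Which dose matches intracellular exposure isn't established.

3. Add a third condition, B12 plus 1 mM methionine, to measure how much methionine reverses. Complete rescue suggests methionine limitation, but incomplete rescue does not prove folate trapping.

4. Inoculate 10,000 cells per well across a drug dilution series, and read viability with MTT after seven days at 37°C. Because B12 alone may suppress growth, interpret only conditions whose drug-free wells grow.

5. If B12 lowers the MIC at least fourfold, report both MICs and sequence metH. If a low dose changes nothing, try 0.3 mM.

6. Confirm a shift with both strains in macrophages. One workable recipe uses J774A.1 cells in 10% fetal bovine serum, with colony counts at 0 and 72 hours, with and without 40 µg/mL sulfamethoxazole.

B12-free medium remains right for choosing doses to use in that medium, and for quality control against ranges established in it. If B12 changes nothing, keep the usual medium for that strain and drug. If it lowers the MIC, do not reject the drug on its B12-free result. Either way, require activity against MetH-intact strains before generalizing.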